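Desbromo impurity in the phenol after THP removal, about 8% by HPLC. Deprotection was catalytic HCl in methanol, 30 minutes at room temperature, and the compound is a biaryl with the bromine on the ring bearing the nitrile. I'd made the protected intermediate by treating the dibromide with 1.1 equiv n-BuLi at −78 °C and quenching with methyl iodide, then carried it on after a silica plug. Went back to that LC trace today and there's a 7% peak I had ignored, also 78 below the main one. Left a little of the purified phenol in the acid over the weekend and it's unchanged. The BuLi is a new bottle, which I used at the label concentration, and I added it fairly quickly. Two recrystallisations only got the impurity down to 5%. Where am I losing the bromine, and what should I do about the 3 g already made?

You are losing the bromine in the lithiation. The 7% peak in the intermediate accounts for essentially all of the impurity, and the weekend test clears the acid.

1. Most likely, excess BuLi exchanged the second bromine. You used a 10% excess, a fresh bottle can be above its label strength, and fast addition creates warm, concentrated zones. Titrate against diphenylacetic acid or N-benzylbenzamide, then add 1.00 equivalent over 20 to 30 minutes with good stirring, keeping the internal temperature below −70 °C.

2. The quench may contribute. A loss of 78 means that site picked up hydrogen, whereas a second methylation would give a loss of 64. Use about 1.5 equivalents of dry methyl iodide, added within 5 to 10 minutes. This only helps once the BuLi charge is right, since otherwise you may just trade desbromo for dimethyl impurity.

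Try 200 mg first, quenching an aliquot into methanol before adding the methyl iodide. Fully debrominated material confirms double exchange, and remaining dibromide tells you whether to top up. If selectivity is still poor, try isopropylmagnesium chloride with lithium chloride at about −20 °C. It tolerates nitriles well, but check which bromine reacts, and expect the methylation to need copper.

Stop recrystallising the 3 g, because the impurity is probably being incorporated into the crystals. If the next step is a coupling at the bromine, carry it forward and correct the charge for purity. The desbromo compound cannot couple and should be much easier to remove afterwards, which you can confirm on 100 mg.

If you need the phenol itself pure, use C18 flash with a shallow acetonitrile and water gradient based on your HPLC method. Dry load a few hundred milligrams first, and expect the desbromo compound to elute earlier. Include your mother liquors to recover the losses, and check fractions by HPLC, since the two may run together on TLC.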